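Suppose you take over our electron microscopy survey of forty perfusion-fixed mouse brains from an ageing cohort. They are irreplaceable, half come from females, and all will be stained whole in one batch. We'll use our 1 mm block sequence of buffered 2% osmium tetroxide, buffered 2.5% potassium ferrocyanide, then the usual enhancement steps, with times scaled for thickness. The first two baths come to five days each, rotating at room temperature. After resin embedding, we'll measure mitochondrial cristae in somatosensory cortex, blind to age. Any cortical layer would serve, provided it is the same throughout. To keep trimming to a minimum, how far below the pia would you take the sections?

Your images will register metal deposited on whatever membrane survives processing. Sparse or broken cristae could therefore reflect ageing, but also poor staining or chemical damage. Blinding and a single batch protect against bias in handling, but cannot restore lost structure, and old and young tissue need not suffer equally.

Poor penetration is mainly a threat to the centre of the brain, since cortex lies within roughly a millimetre of the surface. Nicks and surface precipitate could be avoided by trimming to layer 2/3. On those grounds alone, about 200 µm would do.

The difficulty is that scaling the times for the centre leaves the outside in reagent far longer than it needs. Superficial cortex is osmicated within hours and would then spend nearly five more days in a strong oxidant at room temperature. Prolonged osmication can cleave and extract proteins, leaving washed-out cytoplasm and altered mitochondria even when membranes look dark. The long ferrocyanide bath adds a risk of removing or redistributing osmium, again starting from the outside. Success with 1 mm blocks tells you little about either exposure.

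Going deeper should reduce any damage concentrated at the surface. However, your block protocol itself shows that osmium travels half a millimetre in hours, so even deep cortex will probably be exposed for most of the five days. I can't predict how badly cristae would suffer, but no cortical depth is clearly protected, and all forty brains would share the outcome.

The risk of processing damage that mimics or masks ageing is too substantial to choose a depth for ease of trimming, so I would hold the batch. First run a few expendable brains, including an old one, through the full schedule, comparing cristae from pia to white matter with conventionally stained 1 mm blocks from matched animals. Then use the shallowest layer that agrees with those blocks. If none does, revise the staining, starting with colder baths, before committing the cohort.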